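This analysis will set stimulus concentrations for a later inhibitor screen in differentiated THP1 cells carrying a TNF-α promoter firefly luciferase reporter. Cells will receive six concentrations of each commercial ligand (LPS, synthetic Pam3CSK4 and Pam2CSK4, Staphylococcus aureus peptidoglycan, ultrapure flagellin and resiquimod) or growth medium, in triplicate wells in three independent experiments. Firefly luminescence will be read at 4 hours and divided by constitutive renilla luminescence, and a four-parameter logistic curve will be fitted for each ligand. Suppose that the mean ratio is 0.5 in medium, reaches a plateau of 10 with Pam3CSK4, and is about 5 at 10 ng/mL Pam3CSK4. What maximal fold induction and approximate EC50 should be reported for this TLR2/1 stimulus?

Your fold induction is the plateau divided by the medium value, so 10 divided by 0.5 gives 20. The EC50 is the concentration that gives a response halfway between the bottom and top of the curve, which here is a ratio of 5.25. Your value of about 5 at 10 ng/mL is 47% of that span. With a Hill slope near one, that puts the EC50 at about 11 ng/mL, which is indistinguishable from 10 at this precision.

One thing that could distort the fold change is the denominator, if stimulation changed renilla expression or killed cells. Renilla would have to shift about twofold to turn a real 10-fold or 40-fold response into an apparent 20-fold one. That is unlikely after only four hours of Pam3CSK4, and your raw renilla values will show it directly. Six concentrations are also fairly few for four parameters, but you have a measured baseline, a plateau and a point almost at the midpoint, so this estimate depends little on the fit. Contaminating agonists can complicate bacterial preparations such as peptidoglycan, but they are not a serious concern for this synthetic lipopeptide.

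I would report a maximal induction of about 20-fold over medium and an EC50 of about 10 ng/mL, roughly 7 nM, for Pam3CSK4 at four hours, with the fitted confidence interval. For the inhibitor screen, a concentration between the EC50 and EC80 should give a good signal while remaining sensitive to inhibition. That is roughly 10 to 40 ng/mL if the slope is near one, and you can take the exact value from your fitted curve.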